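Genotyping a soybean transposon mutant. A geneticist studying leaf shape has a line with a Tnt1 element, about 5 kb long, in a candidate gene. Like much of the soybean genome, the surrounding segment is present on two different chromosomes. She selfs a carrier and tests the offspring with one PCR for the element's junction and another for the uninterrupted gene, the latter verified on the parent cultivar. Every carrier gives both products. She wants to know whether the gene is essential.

Lethality cannot be inferred until the apparently intact product has been sequenced from the carriers themselves. In the parent cultivar, the perfectly matched gene outcompetes its duplicate. In a homozygous mutant, that gene is too long to amplify, and the duplicate may supply an identical-looking band.

Align the copies, locate diagnostic bases within the amplicon, and compare each read with both copies and the junction's genomic sequence. Target bases support one intact allele. Consistent bases from the duplicate mark a probable homozygote. In that case, redesign the primers with more 3' mismatches to the duplicate, and confirm that these plants lose the band while heterozygous siblings retain it. Keep one as a negative control.

If all reads match the target, consider family size. The probability that n carriers include no homozygote is (2/3)^n, below 1% at twelve. A persistent absence casts suspicion on the insertion, so test both junctions and seek another allele. An associated deletion or rearrangement could explain the loss without the gene being essential, although that too would need proof.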